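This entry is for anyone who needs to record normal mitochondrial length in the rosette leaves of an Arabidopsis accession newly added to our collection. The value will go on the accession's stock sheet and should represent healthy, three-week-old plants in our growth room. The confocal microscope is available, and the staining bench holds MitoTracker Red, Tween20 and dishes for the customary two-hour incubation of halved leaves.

1. **Introduce a mitochondrial reporter.** Transform or cross a marker such as SHMT-roGFP2 into each accession to be compared. This takes time, but the customary incubation gives longer mitochondria than are seen in unstained reporter leaves, so it cannot supply a normal value.

2. **Image each leaf fresh.** Have the microscope ready, then cut, mount and image in under four minutes, with no stain or prior soak. This is the step that matters most. An effect of the dye and oxygen shortage during submersion are both unproven explanations for the extra length, and fresh tissue escapes both.

3. **Calculate the baseline from these images.** Trace mitochondria in several plants and average the plant means. Do not substitute stained values because they repeat well, since all stained batches carry the same bias.

4. **If you need to use dye for lengths, prepare three matched sets of reporter plants.** Mount one fresh, stain one, and soak one in the same way without dye. The fresh set is the standard, and the dye-free set shows what soaking does by itself.

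5. **Measure without knowing the treatment.** Use the dye channel for stained leaves, because that is what routine staining would measure. Use the reporter channel for the remaining sets.

6. **Judge stained leaves against fresh ones.** Approve the protocol only when the agreement is tight enough to exclude a difference that would affect your work. Two soaked sets can resemble each other while both are too long.

7. **Adjust a failing protocol and test it again.** Try less time or added aeration if the dye-free set is elongated. Try a lower concentration if only the stained set is. Then repeat steps 4 to 6, because making an adjustment does not show that it worked.

8. **Complete the stock sheet.** Enter the fresh reporter value, together with the cell layer and the time from cutting to imaging.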